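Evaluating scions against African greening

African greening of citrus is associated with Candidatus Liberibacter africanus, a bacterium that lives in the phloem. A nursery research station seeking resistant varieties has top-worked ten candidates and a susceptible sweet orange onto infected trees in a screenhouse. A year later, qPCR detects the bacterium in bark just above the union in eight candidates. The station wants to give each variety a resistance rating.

The usual first move is to rate those eight susceptible, perhaps after confirming the result farther up the shoot. However, the supporting tree may continually deliver bacteria, and qPCR detects them whether or not they are alive. With the related Asian species, even shoot tips can be positive, occasionally as strongly as controls, on scions that have negative leaves and pass on no infection. That evidence is narrow, and the station must check whether African greening behaves likewise.

After confirming infection in each supporting tree, assay midribs and young flush on several dates, keeping stem tissue out of those samples. Graft apical budwood onto healthy sweet orange and follow the recipients' leaves for two years. Finish by pruning each scion to 5 cm above the union and testing new leaves at 30 days, waiting longer if controls are still negative.

Reproducibly infected leaves or transmission resembling sweet orange earns a susceptible rating. If only stems are positive while controls become infected in every test, record apparent resistance with bacterial DNA in stems, and continue observation.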